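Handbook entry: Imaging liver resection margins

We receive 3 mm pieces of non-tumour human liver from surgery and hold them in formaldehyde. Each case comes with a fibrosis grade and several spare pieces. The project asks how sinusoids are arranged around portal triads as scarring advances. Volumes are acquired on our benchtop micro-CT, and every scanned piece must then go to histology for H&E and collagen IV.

Try unstained paraffin first, and freeze-dry if its contrast is inadequate.

1. Give narrow cores long scans, with drift correction and phase retrieval, because cellular detail in wax is faint.
2. Compare slices with sections of that core, because success varies between laboratories, especially for liver.
3. If sinusoids remain indistinct, freeze-dry fixed, unstained spares and scan dry, because air strengthens boundary contrast.
4. Measure before and after drying, because lengths can fall by a third, leaving roughly 30% of the volume with architecture mostly intact.
5. Rehydrate, embed and stain. H&E and immunostaining remain possible, but validation is thin, so include conventional controls.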